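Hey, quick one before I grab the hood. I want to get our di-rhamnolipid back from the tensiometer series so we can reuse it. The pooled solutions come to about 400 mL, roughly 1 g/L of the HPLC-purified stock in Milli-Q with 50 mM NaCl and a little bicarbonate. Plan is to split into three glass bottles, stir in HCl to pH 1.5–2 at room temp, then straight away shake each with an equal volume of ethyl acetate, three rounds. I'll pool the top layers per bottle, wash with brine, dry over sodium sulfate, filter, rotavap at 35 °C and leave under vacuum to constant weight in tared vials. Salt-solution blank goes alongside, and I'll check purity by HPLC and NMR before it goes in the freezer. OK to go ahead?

Acidification followed by ethyl acetate extraction is usually applied to culture supernatants, so the question is whether anything in the broth is needed for it to work. Proteins and debris can help carry down a precipitate, and a clean solution might give only a haze. Here, however, the whole mixture is extracted, so nothing has to pellet. Recovery depends on protonating the carboxyl group, whose pKa is roughly 4 to 6 depending on aggregation. At pH 2 or below, that is essentially complete, and the bicarbonate merely consumes some acid and releases a little carbon dioxide.

Hydrolysis deserves consideration because the molecule contains two glycosidic bonds and an ester. Cleaving these at a useful rate generally takes stronger acid, heat or prolonged contact, whereas this exposure is brief and at room temperature. Acid concentrating during evaporation would be more troubling, but the brine wash and drying remove most of the entrained aqueous phase, and 35 °C is mild.

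The second rhamnose makes the compound more polar than mono-rhamnolipid, which could reduce extraction. Even so, the neutral form retains two lipid chains and favors wet ethyl acetate. With an illustrative partition coefficient of only five, three equal-volume rounds would leave roughly half a percent behind. Emulsions are possible, but protonation weakens their electrostatic stabilization, salt helps separation, and there is no protein to hold them together.

Finally, salt or trapped solvent could inflate the weight. Each bottle should contain roughly 130 mg, which is comfortably weighable, while the blank reveals nonvolatile carryover and NMR reveals residual ethyl acetate. HPLC and NMR together should also expose appreciable degradation. The product will be the free acid, which the bicarbonate can deprotonate again when solutions are remade at the original pH.

The risk of substantial loss or damage appears low, and the planned checks cover the plausible failures. With fairly high confidence, the recovery can go ahead as planned.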